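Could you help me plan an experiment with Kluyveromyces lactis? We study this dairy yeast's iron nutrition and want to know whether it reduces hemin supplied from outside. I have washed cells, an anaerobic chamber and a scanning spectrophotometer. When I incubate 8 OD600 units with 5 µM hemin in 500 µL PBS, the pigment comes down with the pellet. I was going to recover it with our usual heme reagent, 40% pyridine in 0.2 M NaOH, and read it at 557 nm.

Keep that reagent off the pellet. At 40%, pyridine makes the ferrous signal climb, probably because damaged cells leak reductants, so you could credit living yeast with reduction that happened afterward.

Work in the chamber with fresh, deoxygenated solutions and no ferricyanide.

1. Resuspend the drained pellet in 600 µL of **10% pyridine in 0.2 M NaOH for 1–2 minutes**, then spin immediately at full speed.
2. Combine 500 µL supernatant with 125 µL PBS and 375 µL of your 40% reagent. Pyridine thus reaches 20% only after the cells are gone.
3. Seal 900 µL in a cuvette and scan 500–600 nm four times within 15 minutes.
4. Add 10 µL of 0.5 M dithionite in 0.5 M NaOH and rescan.

Percent reduced is 100 × A557 before dithionite / A557 after, using blanked, baseline-corrected values. Report its slope over several hours of incubation.

Evidence for this concentration is limited, so first try 10%, 20% and 40% on your species. Keep the lowest that gives steady scans and adequate recovery after dithionite.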